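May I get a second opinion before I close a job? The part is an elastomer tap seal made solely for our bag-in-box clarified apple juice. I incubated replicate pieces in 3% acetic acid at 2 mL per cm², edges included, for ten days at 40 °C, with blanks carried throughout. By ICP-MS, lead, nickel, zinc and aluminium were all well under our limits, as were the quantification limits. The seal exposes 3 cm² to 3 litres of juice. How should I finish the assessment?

You can finish with the data you have. Acid results can mislead when an elastomer will also meet dairy or alcoholic products, because 50% ethanol sometimes extracts far more lead or nickel. Such parts need both liquids, with each metal judged on its higher value. Your seal is made solely for clarified apple juice, which is acidic and aqueous, so acetic acid is the appropriate simulant and an ethanol series is unnecessary.

Your ten-day exposure is the right choice for contact beyond a day. Check that the replicates agree and the blanks show nothing unusual, then scale to the package. The test had 0.5 cm² of surface per mL, while a full box has 0.001 cm² per mL. Multiply each measured concentration by 0.001 ÷ 0.5, or 0.002, to estimate its level in the juice. Since the unscaled values already pass, these will too.

Record the conditions, both sets of figures and the limits, and state that the seal passes for these four metals in acidic, aqueous food. Then close the job.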